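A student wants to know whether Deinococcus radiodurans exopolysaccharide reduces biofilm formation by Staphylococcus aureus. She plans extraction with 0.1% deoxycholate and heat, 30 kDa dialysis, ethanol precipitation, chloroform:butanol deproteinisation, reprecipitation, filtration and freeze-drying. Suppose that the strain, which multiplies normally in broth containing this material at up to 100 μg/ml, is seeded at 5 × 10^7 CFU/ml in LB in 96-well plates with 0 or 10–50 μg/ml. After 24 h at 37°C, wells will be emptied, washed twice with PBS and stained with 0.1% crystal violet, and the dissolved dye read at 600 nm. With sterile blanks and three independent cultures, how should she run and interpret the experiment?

Crystal violet reports attached biomass, so killing or slowed growth could masquerade as biofilm inhibition. That would require impaired growth at 10–50 μg/ml, yet this strain multiplies normally at twice the highest dose. The explanation therefore does not hold here, and the same observation covers toxicity from extraction residues.

Residual deoxycholate might alter attachment without affecting growth. However, dialysis and two ethanol precipitations should remove nearly all of it, and even 1% contamination would supply only 0.5 μg/ml, which is unlikely to matter.

She can run the experiment as planned, adding the material at seeding, matching vehicle volumes and including sterile blanks with and without it. After gentle, uniform washes, she should stain, rinse, dry and dissolve the dye in a fixed volume of ethanol or 30% acetic acid. For each culture, percentage inhibition is 100 × (1 − treated/untreated), using blank-corrected absorbances. A reproducible fall, especially one that deepens with dose, means that the exopolysaccharide preparation reduces biofilm formation without inhibiting growth. Unchanged staining means no detectable effect under these conditions.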